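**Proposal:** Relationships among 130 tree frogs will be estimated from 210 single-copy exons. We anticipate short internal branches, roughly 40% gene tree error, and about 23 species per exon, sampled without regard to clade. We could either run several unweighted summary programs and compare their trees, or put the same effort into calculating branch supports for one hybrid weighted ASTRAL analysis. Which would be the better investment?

**Review:** The choice turns on a property shared by many patchwork datasets: any one source is silent about most of the subjects. Under those conditions, a refinement that ordinarily improves an estimate cannot be counted on to keep its edge.

Each exon here omits about 82% of the frogs. Your high gene tree error makes weighting attractive, and with 20–60% randomly missing I would endorse it. Around 80%, however, hybrid weighted ASTRAL can recover fewer true branches than unweighted ASTRAL-III, even with gene trees as noisy as yours. The evidence for this is limited and offers no explanation. Still, the second option risks buying a less accurate phylogeny, with nothing beside it to reveal the doubtful clades.

Take the first option, and specify Asteroid, unweighted ASTER and ASTRAL-III. Asteroid generally does best among them, although its standing against weighted methods is unknown. ASTRAL-III should be comparable to ASTER at your coverage, but if trimming takes you beyond 90% missing, add Asteroid's splits to its search. Supply the gene trees as originally estimated. ASTRAL-III needs neither supports nor collapsed branches, and adding supports may impose arbitrary resolutions on identical sequences. Present the three results together, with conflicting clades identified.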